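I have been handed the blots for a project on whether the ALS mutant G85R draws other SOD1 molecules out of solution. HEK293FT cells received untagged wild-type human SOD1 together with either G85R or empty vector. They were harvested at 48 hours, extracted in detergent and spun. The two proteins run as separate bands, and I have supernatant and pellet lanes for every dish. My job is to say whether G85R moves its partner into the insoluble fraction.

I should score the partner's appearance in the pellet, as planned. For each dish I will divide its pellet signal by its supernatant signal, correcting for the share of each fraction loaded, and compare G85R with empty vector across independent transfections.

Could the partner get there unaided? That would worry me with the engineered monomer F50E/G51E. It folds almost normally when purified, and its human fluorescent fusions look soluble, yet the untagged protein pellets about as heavily as the A4V mutant after two days of overexpression in these cells. A band from that construct could not by itself report recruitment.

My partner, though, is untagged wild type. It barely pellets alone under these conditions, and it carries no YFP to raise its insolubility. The empty-vector lanes already supply the ordinary reference, so I have no reason to redesign anything.

If the ratio rises reproducibly, I will write that G85R shifts wild-type SOD1 into the insoluble fraction. Whether the two occupy the same aggregates is a separate question.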